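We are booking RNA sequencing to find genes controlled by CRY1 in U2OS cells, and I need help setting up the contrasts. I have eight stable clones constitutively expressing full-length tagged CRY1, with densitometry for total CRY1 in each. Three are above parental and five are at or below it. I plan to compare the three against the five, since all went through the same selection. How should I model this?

Rebuild the groups first, because your five controls may include strongly active clones. CRY1 suppresses its own gene and its PER stabilizers, so total protein can fall below parental while repression increases. Your contrast could cancel the signal you want.

Measure DBP in all eight by qPCR, using 2^(−ΔΔCt) and a nonglycolytic reference. Sequence those reproducibly repressed beyond control variation, whatever their protein totals, against empty-vector clones, treating each clone as a biological replicate. Nobody has established how often totals fall, so let DBP show whether it happened here.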